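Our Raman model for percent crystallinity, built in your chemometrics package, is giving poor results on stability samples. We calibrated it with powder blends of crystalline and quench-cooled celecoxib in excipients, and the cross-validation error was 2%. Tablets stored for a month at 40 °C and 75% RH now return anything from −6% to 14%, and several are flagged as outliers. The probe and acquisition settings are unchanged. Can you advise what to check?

Most likely the stored tablets contain variation your calibration never saw, particularly from moisture and compaction. Negative predictions and outlier flags suggest extrapolation, so don't report these values yet. The 2% error applies only to powder blends, and is optimistic if replicate spectra were split across validation folds.

The quickest check is to measure unstressed tablets. If they also fail, start with compaction and sampling. If they predict well, storage is responsible. Then inspect the outlier diagnostics: high Q residuals indicate unmodelled features, while high Hotelling's T² alone indicates extreme amounts of familiar variation.

I would check these causes in order:

- Humidity may have changed the excipients, shifted the amorphous bands or increased fluorescence. Compare the residuals with excipient spectra and a stressed placebo, and remeasure a tablet after drying at room temperature. Add stressed samples to the calibration if these explain the error.
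- Tablets scatter differently from powders, and swelling can shift the focus. Try a Savitzky-Golay first derivative followed by SNV, restricted to celecoxib bands that distinguish the forms.
- Crystallisation may be real but patchy, often starting at the surface. Measure at least ten positions across both faces and a cross-section. If high readings show sharp crystalline bands, average more positions or rotate the tablet.
- The instrument may have drifted despite unchanged settings. Run a polystyrene standard and recalibrate the shift axis if needed. An old blend is a poor check because it may have crystallised.
- Less likely, a polymorph missing from your calibration has grown. It could share band positions with amorphous drug and be counted as amorphous. Check the full spectra for shifted peaks or shoulders that neither reference nor the placebo explains.

For the rebuild, press tablets at your production force with five to seven crystallinity levels, weighted towards the low end, using fresh amorphous drug checked by XRPD. Include humidity-exposed tablets with independently measured crystallinity, use as few latent variables as you can, and validate on a separate batch.

Meanwhile, run XRPD on tablets with low, middle and high predictions, looking for peaks from any celecoxib form. It will show whether the 14% is real and whether low readings hide crystals, and can serve as your stability method until the model is ready.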